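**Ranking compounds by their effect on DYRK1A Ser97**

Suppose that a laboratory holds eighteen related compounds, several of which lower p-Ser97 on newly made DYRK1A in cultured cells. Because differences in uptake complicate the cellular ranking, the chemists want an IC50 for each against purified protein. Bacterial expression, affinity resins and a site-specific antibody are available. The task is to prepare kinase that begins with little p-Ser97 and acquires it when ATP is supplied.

The customary preparation, phosphatase-treated mature kinase, regains essentially no p-Ser97, because this site is autophosphorylated only during folding. Expressing wild type in the cold also fails, probably because cold suppresses the activation-loop tyrosine phosphorylation on which Ser97 depends.

The solution is to combine cold expression with a mimic of that earlier step. Construct Y319E (Y319D also works) with N-terminal GST and C-terminal Twin-Strep tags. Preserve Tyr321, where acidic substitutions cause aggregation. Induce from a cold-shock vector in E. coli with 1 mM IPTG for 24 hours at 6 °C. Purify cold on Strep-Tactin and then glutathione resin, leaving the protein on the beads without phosphatase treatment.

After verifying that ATP raises p-Ser97, suspend 0.5 pmol in 100 µl of magnesium-containing kinase buffer. At 37 °C, allow 30 minutes with compound in 1% DMSO, another 30 with 0.1 mg/ml BSA, and two hours with 100 µM ATP. Blot, calculate (compound signal − no-ATP signal)/(vehicle signal − no-ATP signal), and fit a four-parameter logistic curve.

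The mutant probably imitates the folding intermediate imperfectly, so confirm hits on wild type by adding compound before cell-free translation.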